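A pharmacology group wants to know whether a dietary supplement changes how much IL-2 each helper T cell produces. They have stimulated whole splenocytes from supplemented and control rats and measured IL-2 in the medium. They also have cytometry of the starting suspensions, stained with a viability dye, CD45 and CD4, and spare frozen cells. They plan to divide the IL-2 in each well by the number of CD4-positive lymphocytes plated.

The denominator comes from rat spleen stained without a T-cell lineage marker. In this species, unlike the mouse, CD4 is present on most marginal zone B cells, and nearly half of them match T cells in brightness.

Let T be the number of CD4 T cells plated, M the number of marginal zone B cells, and f the fraction of those falling inside the CD4 gate. Ignoring stray myeloid cells, the gate counts

N = T + fM.

Follicular B cells contribute essentially nothing, but f can approach one half even with a tight gate, and M is substantial because the rat marginal zone is broad.

For an IL-2 amount Q, the planned result is therefore

Q/N = (Q/T) × T/(T + fM).

This understates the intended ratio. Worse, a supplement that merely enlarged the marginal zone population would appear to suppress T-cell function.

The remedy is to measure T directly. Restain the spare cells with CD4 plus CD3 or TCRαβ, multiply the double-positive fraction of live cells by the live cells plated, and compare Q/T between groups.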